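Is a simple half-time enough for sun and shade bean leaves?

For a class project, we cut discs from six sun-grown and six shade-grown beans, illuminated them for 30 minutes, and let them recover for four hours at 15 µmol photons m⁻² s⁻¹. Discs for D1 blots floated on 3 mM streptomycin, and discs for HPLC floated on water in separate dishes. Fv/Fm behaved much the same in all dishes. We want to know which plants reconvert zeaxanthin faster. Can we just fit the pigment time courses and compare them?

Yes, you can. The thing to check in a design like this is which discs supplied the pigments. Tissue that has taken up streptomycin can hang on to zeaxanthin even after a mild exposure, and neither an ordinary Fv/Fm curve nor the epoxidase's nuclear gene rules that out. Had you extracted the blot discs, your half-times might have been too long. Your HPLC discs sat on water in their own dishes, so they give the untreated rate and need no correction.

Convert the peak areas to molar amounts with your calibration factors. Add the zeaxanthin to half the antheraxanthin, divide by the sum of violaxanthin, antheraxanthin and zeaxanthin, and multiply by 100. Plot this de-epoxidation state against time since the bright light ended.

For each plant, fit an exponential decay towards a baseline and look at the residuals to see that it suits the points. The half-time is ln(2)/k, where k is the fitted rate constant. Compare the six sun values with the six shade values, for example by Welch's t-test, and show the starting levels too.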